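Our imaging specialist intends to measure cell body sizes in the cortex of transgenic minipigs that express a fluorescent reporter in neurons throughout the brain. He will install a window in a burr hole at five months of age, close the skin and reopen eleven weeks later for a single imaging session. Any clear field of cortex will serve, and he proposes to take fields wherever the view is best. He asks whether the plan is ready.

The plan is sound, and he can choose his fields freely.

The age and the delay do recall a real difficulty. When a label is injected at particular spots in a young minipig, lateral spots end up under bone 1–3.5 months later while medial spots stay visible. This rests on limited observation, and its cause is unsettled. It is the reason for injecting medially and uncovering sites before judging expression. His animals, however, are labelled throughout the cortex, and any field will do. If bone covers some lateral cortex, he has lost no particular site, and what remains exposed answers his question.

He should proceed with an ordinary window that he can revise. A workable choice is a flat, rimless silicone (PDMS) disk that extends at least 5–10 mm under the dura and is glued to it, which keeps healing dura from adhering to the cortex. To make room for the disk, he should tilt the table 30–45 degrees head-up and lower end-tidal CO2 to 33–35 mmHg. A separate polypropylene ring in the hole will reduce bone and tissue ingrowth and ease reopening. Inserting the disk risks torn cortical veins and later rebleeding, so he must confirm that bleeding has stopped before closing the skin.

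At eleven weeks, he should reopen and inspect the view. An opaque membrane sometimes forms beneath the window over this period, and it would obscure a transgenic label as readily as an injected one. If he finds one, he should remove it and fit a new window. He can then select clear fields anywhere in the opening, image them with consistent settings and measure the cell bodies.

He has no need to favour the midline side or to remove bone to recover a particular patch. I recommend that he go ahead as proposed.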